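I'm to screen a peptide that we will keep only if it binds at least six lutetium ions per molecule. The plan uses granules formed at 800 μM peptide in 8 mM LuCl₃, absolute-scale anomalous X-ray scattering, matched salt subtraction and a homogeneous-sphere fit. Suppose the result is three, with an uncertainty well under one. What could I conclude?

I'd be treating a whole inventory as one of its parts, and anything else in the inventory would pad the figure. Cell biologists meet this when they read a dividing cell's weight gain as biosynthesis, though some is probably ions taken up during swelling. My granules, sitting in excess salt, may well accumulate some, which is probably why this model can overstate binding around tenfold.

But to spoil my decision, the error would have to make a passing peptide look like a failure. Extra salt only raises the count. If bound metal plus salt comes to three, bound metal cannot be six, and modelling the salt separately would only take ions away from the peptide.

I'll run the ordinary fit. Given that result, I'd report "at most about three" and drop the peptide.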